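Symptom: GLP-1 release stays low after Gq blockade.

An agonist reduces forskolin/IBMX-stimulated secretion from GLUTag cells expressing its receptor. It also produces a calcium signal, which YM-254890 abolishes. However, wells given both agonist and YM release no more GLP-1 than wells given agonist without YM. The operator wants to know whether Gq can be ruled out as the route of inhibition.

Possible cause: YM has its own inhibitory effect on forskolin/IBMX-evoked release. It may have removed the receptor's brake while lowering secretion independently, leaving no visible rescue.

Check: Compare forskolin/IBMX with and without YM in control cells, omitting agonist. A drop means that the original comparison cannot exclude Gq.

Fix: Repeat with 300 nM PMA as the stimulus. This phorbol ester acts below Gq, and YM does not measurably reduce its response. Diluting YM is insufficient, since suppression remains at 100 nM, and forskolin without IBMX is also suspect. Verify that PMA-only wells match across pretreatments, then express the agonist's inhibition as a percentage of the corresponding PMA-only value. Weaker inhibition with YM implicates Gq. Equal inhibition, with calcium blockade verified at that dose, argues against it.

If inhibition disappears under PMA: Pilot 50 mM KCl, which is largely spared but less well tested. If only forskolin/IBMX reveals the effect, call the result provisional and confirm it genetically. Normalizing cannot fully recover a badly suppressed response.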